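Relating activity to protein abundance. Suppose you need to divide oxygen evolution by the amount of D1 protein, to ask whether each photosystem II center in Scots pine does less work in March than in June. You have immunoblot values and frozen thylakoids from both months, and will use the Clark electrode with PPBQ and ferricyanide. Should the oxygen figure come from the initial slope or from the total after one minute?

Both figures reflect production minus consumption, and thawed pine thylakoids can consume oxygen under light, more strongly in early spring. In air, either choice could make working March centers look inactive.

1. Purge all samples to zero with nitrogen, including after adding thylakoids, because acceptors and dark subtraction do not remove this problem.
2. Seal and illuminate both months identically, so that they remain comparable.
3. Check for bending, which makes the total a poor rate estimate.
4. Try the early linear slope first, corrected for drift, and report it as net evolution per D1, since uptake could resume.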